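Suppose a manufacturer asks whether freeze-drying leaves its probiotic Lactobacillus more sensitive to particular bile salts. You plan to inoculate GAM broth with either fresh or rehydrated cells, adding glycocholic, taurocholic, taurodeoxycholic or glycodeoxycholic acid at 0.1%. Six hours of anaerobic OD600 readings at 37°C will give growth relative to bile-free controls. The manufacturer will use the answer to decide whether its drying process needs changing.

Notice how much that decision asks of an optical reading. We are assuming that turbidity tracks cells in a liquid throughout the run. With glycodeoxycholic acid, or GDCA, that assumption deserves a check. At 0.1% it can gradually turn GAM solid, though the support for this is anecdotal and the cause is unresolved.

You might hope that any effect would cancel between fresh and dried cells. But we don't know whether the cells contribute, so we can't count on both cultures changing alike. You could end up blaming the dryer for a difference in the broth.

So begin with a few tubes. Make GAM with no GDCA, with 0.05% and with 0.1%, and add tubes for each other salt at 0.1%. Prepare every condition without cells, with fresh cells and with rehydrated cells, using your assay density. Incubate them as you would the real experiment and tilt them every hour for six hours. If thickening needs cells, repeat the check for every further strain.

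Your starting design is 0.05% GDCA with the others at 0.1%. That combination works for Lactobacillus paragasseri JCM 5343, and the pilot tells you whether it suits this product. In the assay itself, confirm that cultures still pipette normally at the end, and look for precipitate, which adds to OD600. Compare fresh and dried cells at the same dose of each salt, each against its own control. Tell the manufacturer if GDCA was at half strength.

What if they require 0.1% or more, and the broth sets? Then test both preparations on MRS agar at 0.1%, 0.25%, 0.5% and 0.75%, with bile-free plates to confirm growth, for five anaerobic days at 37°C. You get an endpoint and lose the time course.

For growth curves, keep 0.1% if both preparations stay fluid. Otherwise, use 0.05% for both, going lower if that also thickens.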